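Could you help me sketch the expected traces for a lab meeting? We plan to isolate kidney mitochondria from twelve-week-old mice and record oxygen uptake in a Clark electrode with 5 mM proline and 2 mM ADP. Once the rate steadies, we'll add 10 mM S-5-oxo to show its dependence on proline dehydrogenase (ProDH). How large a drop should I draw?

Your sketch assumes that a compound sold as an enzyme's inhibitor will inhibit it in your particular tissue. Efficacy doesn't always carry between preparations, and where it doesn't, a working enzyme gives the same unchanged rate as an irrelevant one.

Here the compound is S-5-oxo and the tissue is kidney, so draw essentially no drop. Your audience could wrongly take that to mean that ProDH contributes nothing.

At 10 mM, S-5-oxo inhibits proline-driven respiration in mouse liver mitochondria but not detectably in kidney, and nobody knows why. The older inhibitor, tetrahydro-2-furoic acid (THFA), works in both, so resistance to S-5-oxo doesn't exclude ProDH. If you keep S-5-oxo, run liver as its positive control. For your main figure, hold proline at 5 mM, test THFA at 2, 5 and 10 mM, and expect respiration to fall as the dose rises.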